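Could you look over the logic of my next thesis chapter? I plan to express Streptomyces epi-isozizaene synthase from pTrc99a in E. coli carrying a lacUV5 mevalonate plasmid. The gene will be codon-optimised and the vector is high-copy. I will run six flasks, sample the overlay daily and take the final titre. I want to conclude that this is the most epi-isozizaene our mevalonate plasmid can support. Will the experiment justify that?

No, it will only show what that particular pair of plasmids makes. The same lacUV5 pathway supports about three times as much epi-isozizaene when the synthase comes from a T7 package, and extra replicates of the trc strain cannot reveal that.

Add a second arm with your gene in pBbE7a. Put both arms in DH1(DE3), which supplies T7 polymerase, with the same p15A lacUV5 plasmid. Use EZ rich medium with 10 g/L glucose at 37°C, induce at about OD600 0.6 with 0.5 mM IPTG, and compare titres after 72 hours at 30°C beneath 20% decane.

Take care in explaining the difference. A shortage of synthase with trc is the probable cause, and T7 does make much more of this enzyme, but it also lifts early mevalonate enzymes five- to tenfold. To investigate, match backbone and ribosome-binding site and measure both soluble synthase and pathway enzymes. Extra synthase and product point to a synthase limit only if the pathway enzymes stay level.

Drop the claim of a maximum, and report the better titre together with the full expression system that produced it.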